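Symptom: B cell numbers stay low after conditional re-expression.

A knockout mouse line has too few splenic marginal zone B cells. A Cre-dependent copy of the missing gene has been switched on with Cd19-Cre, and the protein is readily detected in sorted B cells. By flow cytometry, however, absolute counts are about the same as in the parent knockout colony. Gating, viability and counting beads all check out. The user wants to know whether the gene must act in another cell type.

Counts like these arise either when re-expression does nothing or when its benefit is offset by harm from the Cre allele. Cd19-Cre disrupts one copy of Cd19, a gene these cells depend on. A loss tolerated in healthy mice may matter in a knockout, and the parent colony does not share it.

To separate the two explanations:

1. Breed knockouts with one Cd19-Cre copy, with the rescue transgene (R) and without it (D). Stain these littermates alongside wild types (W).
2. Calculate R − D from the mean counts, with a confidence interval. Divide by W − D for the fraction restored. Partial restoration may only reverse the added harm.
3. If possible, include Cre-free knockouts (M). The allele's effect in your line cannot be assumed, and D − M measures it. Transgene-only knockouts test for leak, and Cre-only wild types show whether the allele acts alone.
4. Verify any recovery with another B cell driver, after checking its insertion site and expression.

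Until D has been counted, report only that normal numbers were not restored. Moving on to another cell type would be premature.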